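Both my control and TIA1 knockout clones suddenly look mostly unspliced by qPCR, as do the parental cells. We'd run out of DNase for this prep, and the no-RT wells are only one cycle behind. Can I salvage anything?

You can probably salvage the RNA, but not these unspliced measurements. A one-cycle gap means roughly half the signal comes from genomic DNA, which looks just like unspliced transcript to your primers. That is too much to subtract reliably.

Keep the remaining RNA at −80 °C until you can buy or borrow DNase. Treat up to 10 µg in 50 µl with 2 units of TURBO DNase for 30 minutes at 37 °C, then use the inactivation reagent or a cleanup column. Avoid heating with magnesium present, which fragments RNA. Treat all samples alike, requantify because DNA inflated the readings, and make fresh cDNA.

Test a couple of samples first. You want no-RT wells at least five cycles behind, ideally ten, and a clean water control. If the gap stays small, digest again. If water amplifies too, check the melt curve for primer dimers or amplicon carryover and replace the reagents.

Existing results from primers specific to spliced junctions may be usable if their own no-RT wells, and those of the reference gene, are clean. If only cDNA remains, harvest again for the unspliced assay, since DNase would destroy the cDNA too.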